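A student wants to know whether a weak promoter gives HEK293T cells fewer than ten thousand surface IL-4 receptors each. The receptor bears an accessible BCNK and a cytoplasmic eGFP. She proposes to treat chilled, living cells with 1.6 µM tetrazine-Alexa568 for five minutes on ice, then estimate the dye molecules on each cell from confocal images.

**1. Will her dye count equal her receptor count?**

She cannot assume so. At one site on this receptor, these conditions mark roughly a fifth of the copies, because labeling slows steeply after the first minute or two. A cell well above her threshold could appear below it.

**2. Should she stain harder?**

No. Added time, heat and dye give diminishing returns, and higher concentrations can make cells abnormal. Since outcomes differ from lab to lab, she should check her labeled fraction at 2, 5 and 30 minutes, with BCNK-free cells as background.

**3. How does she obtain and use that fraction?**

She measures the molecular brightness of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy, then divides membrane count rates from 15-40 cells by those values. The fraction is 0.8 times the dye-to-eGFP molecule ratio. A saturating, fully labeled 1:1 ligand should give 100% on BCNK-free receptor. The approach gives consistent values, although it awaits direct comparison with calculated yields. She divides her counts by the fraction before applying the threshold.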